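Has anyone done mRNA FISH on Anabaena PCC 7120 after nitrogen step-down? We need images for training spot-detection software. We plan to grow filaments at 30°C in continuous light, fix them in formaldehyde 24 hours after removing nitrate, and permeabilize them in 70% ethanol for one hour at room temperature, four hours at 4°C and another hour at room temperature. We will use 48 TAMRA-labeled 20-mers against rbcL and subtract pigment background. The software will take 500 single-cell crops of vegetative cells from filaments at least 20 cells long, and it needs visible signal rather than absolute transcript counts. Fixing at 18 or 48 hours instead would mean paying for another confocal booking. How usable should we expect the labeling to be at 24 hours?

Will the target still be there after a day without nitrate? I would expect so. Anabaena initially starves, but by about 24 hours at 30°C in the light it normally has working heterocysts and is resuming growth. Heterocysts shut down rbcL, while vegetative cells need abundant Rubisco to supply the filament with carbon. Even incomplete recovery should leave visible signal, which is all you require.

Could the step-down keep the probes out? The heterocyst's glycolipid and polysaccharide layers might, and that would worry me if you wanted those cells. Your crops are vegetative cells, which do not build that envelope.

Does the ethanol do anything unwanted over 1 + 4 + 1 = 6 hours? It disrupts membranes and extracts chlorophyll, both helpful here, and fixed RNA keeps well in 70% ethanol. It leaves peptidoglycan intact, but 20-mers are generally small enough to enter fixed Gram-negative cells treated this way. Slight shrinkage should matter little for spot detection.

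Might fixation and washing break the filaments? Some may snap, especially beside heterocysts. However, even at ten usable cells per filament, you need only 500 ÷ 10 = 50 long filaments, a tiny fraction of a culture.

Will pigment drown out TAMRA? This is my largest remaining doubt, because fixed phycobiliproteins can survive ethanol and fluoresce under the same excitation. Still, most of their emission is redder than TAMRA's peak, you have up to 48 dyes on each copy of an abundant message, and you already plan background subtraction. Vegetative cells would also be pigmented at 18 or 48 hours.

Could there be too much signal to see spots? Neighboring transcripts may merge into larger foci, which would compromise molecule counting, but you do not need counts.

Would another booking buy anything, then? I see no likely gain, since 18 hours is closer to the starvation period and 48 hours offers much the same vegetative cells. I am fairly confident that you will get clearly usable labeling in vegetative cells, with mostly dim heterocysts. Fix at 24 hours as planned.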